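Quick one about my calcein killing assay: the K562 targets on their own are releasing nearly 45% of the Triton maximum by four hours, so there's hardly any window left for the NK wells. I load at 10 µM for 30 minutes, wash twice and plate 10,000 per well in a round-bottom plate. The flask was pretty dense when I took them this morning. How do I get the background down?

The dense flask is my first suspect, because overgrown K562 leak calcein. In order, I would do the following.

1. Split to about 300,000 per ml the day before, and use them above 95% viability.
2. Load at 2 to 5 µM, wash, rest for 30 minutes in complete medium at 37°C, then wash again so that early leakage is discarded.
3. Read at two to three hours, since leakage keeps accumulating.

A targets-only plate sampled at zero, two and four hours will show which matters. A high starting signal means dye carryover or medium background, while a steep climb means leakage. Subtract medium blanks and aim for under 25 to 30%.

If it stays high, try 2.5 mM probenecid, checking that killing is unaffected, or switch to a flow assay with CellTrace and a viability dye.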